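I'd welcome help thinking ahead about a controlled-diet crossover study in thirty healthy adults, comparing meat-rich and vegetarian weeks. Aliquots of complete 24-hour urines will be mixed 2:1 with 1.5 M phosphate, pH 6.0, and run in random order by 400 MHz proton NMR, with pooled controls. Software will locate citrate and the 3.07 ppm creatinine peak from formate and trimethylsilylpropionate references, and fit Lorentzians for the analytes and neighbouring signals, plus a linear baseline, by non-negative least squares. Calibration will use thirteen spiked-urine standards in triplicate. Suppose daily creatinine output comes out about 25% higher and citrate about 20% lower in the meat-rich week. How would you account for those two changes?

Before turning to physiology, I would ask whether the diet could fool the fit. Meat raises urinary creatine, whose methyl signal lies near 3.04 ppm, close to creatinine. At your pH, though, the gap is about 0.03 ppm, or 12 Hz, against linewidths of roughly 1 to 2 Hz, and you fit neighbouring signals separately. To produce the whole rise, creatine equal to a quarter of the creatinine signal would have to be misassigned. Spillover between resolved peaks should be a few percent at most.

Diet also changes urine pH and divalent cations, which move the citrate peaks. Your 0.5 M final phosphate and formate-based positioning should handle most of that, and small residual shifts are unlikely to remove a fifth of the area. A look at the fitted spectra from both weeks would readily expose either problem.

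I would read both changes as real dietary effects. Cooking converts some of meat's creatine to creatinine, which is absorbed and excreted, while the remaining creatine adds slowly to the body pool. A 25% rise is roughly 0.3 to 0.4 g daily, plausible for several hundred grams of cooked meat, and implies no change in muscle mass or kidney function. Citrate falls because sulfur amino acids raise the acid load while fewer plant foods supply less alkali, prompting the proximal tubule to reabsorb and metabolize more citrate. Report both as daily amounts, since the citrate-to-creatinine ratio would fall by 36% and overstate the citrate effect.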